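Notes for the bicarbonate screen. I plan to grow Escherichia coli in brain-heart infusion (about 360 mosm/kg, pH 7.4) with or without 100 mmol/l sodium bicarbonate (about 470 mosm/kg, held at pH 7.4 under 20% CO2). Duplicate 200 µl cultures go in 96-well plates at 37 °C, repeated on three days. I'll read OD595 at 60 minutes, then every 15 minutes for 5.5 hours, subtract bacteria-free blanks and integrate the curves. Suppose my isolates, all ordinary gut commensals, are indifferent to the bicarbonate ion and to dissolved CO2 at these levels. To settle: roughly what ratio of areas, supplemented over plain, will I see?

With the ion and CO2 set aside, let's ask what else the supplement does. It adds sodium and about 110 mosm/kg, comparable to adding 0.35% NaCl. Could that slow growth? E. coli adjusts to such a step within minutes by taking up potassium, and rich broth supplies osmoprotectants. Substantial slowing generally takes several hundred millimolar extra salt, so we'd expect a cost of a few percent at most.

It also adds buffering. The broth's roughly 11 mmol/l glucose yields acid, so plain wells may drift down in pH while supplemented ones hold. But brain-heart infusion has its own phosphate and peptide buffers, and E. coli grows well in mildly acidic medium. Any advantage should be small and late, and it opposes the salt cost.

Then there is the gas. By Henderson–Hasselbalch, 100 mmol/l bicarbonate under 20% CO2 sits near pH 7.4–7.5, so the pairing is sound. Losing the gas would turn those wells alkaline, but with pH held as stated, including during reads, that doesn't arise.

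We should see nearly overlapping curves and an area ratio of about 1, roughly 0.9–1.1. The added osmolality is too small to mimic substantial inhibition.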